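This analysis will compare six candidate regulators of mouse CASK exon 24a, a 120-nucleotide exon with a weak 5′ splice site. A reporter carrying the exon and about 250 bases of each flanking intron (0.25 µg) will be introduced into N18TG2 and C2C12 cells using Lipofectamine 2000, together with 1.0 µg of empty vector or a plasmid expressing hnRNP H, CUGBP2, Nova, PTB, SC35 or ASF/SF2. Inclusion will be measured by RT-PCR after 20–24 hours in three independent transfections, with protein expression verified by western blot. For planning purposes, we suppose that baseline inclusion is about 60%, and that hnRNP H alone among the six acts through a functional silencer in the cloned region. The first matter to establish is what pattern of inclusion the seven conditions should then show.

Inclusion will be calculated as the included product divided by the sum of included and skipped products, and each factor will be compared with empty vector in the same cell line. A baseline of about 60% leaves room to detect movement in either direction. The fourfold excess of expression plasmid means that most cells receiving the reporter should also receive the factor, and 20–24 hours allows enough newly spliced RNA to accumulate.

A weak 5′ splice site makes an exon sensitive to regulation, which raises the possibility that an excess of any RNA-binding protein would cause skipping. However, the exon is already recognised in most transcripts, and these proteins have different binding preferences and do not act as general repressors. SC35 and ASF/SF2, in particular, more often assist recognition of weak exons. The panel also provides the relevant comparison, since five other RNA-binding proteins are delivered at the same plasmid dose. A general effect of overexpression would lower inclusion across the panel and could not account for a fall confined to hnRNP H. The western blots will establish that an unchanged ratio does not simply reflect a failure to express the protein.

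Under the planning assumption, extra hnRNP H will increase occupancy of the silencer and shift the products towards the band that is 120 nucleotides shorter. The size of that shift may differ between the lines with their endogenous hnRNP H levels, but its direction should agree across both lines and all three transfections.

The expected pattern is therefore about 60% inclusion with empty vector, a clear and reproducible fall with hnRNP H, and values near baseline with CUGBP2, Nova, PTB, SC35 and ASF/SF2, possibly with a modest rise for the last two. That result will identify hnRNP H as the selective repressor of exon 24a among the six.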